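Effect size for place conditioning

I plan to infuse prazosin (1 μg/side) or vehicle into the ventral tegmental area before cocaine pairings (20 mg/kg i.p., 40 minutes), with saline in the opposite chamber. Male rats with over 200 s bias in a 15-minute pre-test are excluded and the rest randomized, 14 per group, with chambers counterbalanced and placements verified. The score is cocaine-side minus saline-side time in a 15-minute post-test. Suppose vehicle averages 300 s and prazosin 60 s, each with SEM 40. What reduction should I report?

Your score leaves out starting preference, so consider whether that really cancels between groups. With biases capped at 200 s, a rough standard deviation of 100 s gives a chance group difference of about 40 s, far short of 240 s. Randomization gives it no favored direction, and that noise is already in your SEMs. Counterbalancing also puts the expected unconditioned score near zero, which a percentage needs. Subtracting pre-test scores should therefore change little.

Surgery, infusion and vehicle are shared by both groups, but prazosin itself is paired with the cocaine chamber in only one, so any aversion to it would not cancel. It would have to be nearly as strong as cocaine's attraction to explain the whole effect, and nothing here suggests that. You would need a prazosin-only group to claim a specific block of reward, but the measured reduction stands either way.

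Report that prazosin reduced cocaine-side preference by 240 s, or about 80% relative to vehicle. The standard error of the difference is about 57 s, giving a 95% confidence interval of roughly 125 to 355 s. The percentage is compatible with anything from about half to complete loss of preference, so give both group means alongside it.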